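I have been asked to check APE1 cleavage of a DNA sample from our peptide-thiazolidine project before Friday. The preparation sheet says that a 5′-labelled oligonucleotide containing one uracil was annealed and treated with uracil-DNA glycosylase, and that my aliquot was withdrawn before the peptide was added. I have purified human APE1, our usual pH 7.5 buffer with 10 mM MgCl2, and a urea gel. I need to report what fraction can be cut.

Treating this tube as a peptide adduct on the strength of the project name would misidentify what I am measuring. A thiazolidine would need low magnesium and a longer incubation, because APE1 barely cuts it in our usual buffer. My aliquot never met the peptide, though, so it contains ordinary abasic sites. I will use the usual buffer with 0.1 nM APE1 at 30°C, sampling at ten and twenty minutes to check that cutting has finished, alongside an enzyme-free tube. Then I will report product signal divided by total lane signal.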